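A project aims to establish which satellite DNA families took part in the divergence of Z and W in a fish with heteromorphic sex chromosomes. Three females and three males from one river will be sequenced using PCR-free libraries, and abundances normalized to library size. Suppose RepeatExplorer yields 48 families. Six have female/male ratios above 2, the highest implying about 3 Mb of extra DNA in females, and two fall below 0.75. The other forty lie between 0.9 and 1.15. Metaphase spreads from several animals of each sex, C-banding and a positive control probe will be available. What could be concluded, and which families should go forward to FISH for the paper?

A ratio above 2 makes six families good candidates for accumulation on W. The two below 0.75 suggest enrichment on Z, since a family confined to Z would give about 0.5. PCR-free libraries limit amplification bias, and using one river avoids confounding sex with geography, although three fish per sex leaves room for individual differences in array length.

The difficulty lies in treating the other forty as one unchanged group. Satellite families can differ in abundance by orders of magnitude, and each ratio pools copies from every chromosome. A family occupying 40 Mb in males with a ratio of 1.10 has 4 Mb extra in females, more than the 3 Mb implied by your highest ratio. A rare family with the same ratio might differ by only a few kilobases. I don't know whether your forty include such a large family, but a major W block could easily be diluted by autosomal copies in this way. Similar amounts on Z and W could also sit in quite different positions and produce no sex bias at all.

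So the sequencing would support eight sex-biased candidates, without showing that they account for most of the divergence or that the rest took no part. The existing data can narrow that gap. Convert each family's abundance to megabases in each fish and rank the female-minus-male differences. For abundant families, a small percentage difference could just be autosomal polymorphism, which is why the spreads have to decide. With C-banding to help identify W and a positive control to expose failed hybridization, you are equipped for that.

I would take forward the eight, together with the few most abundant near-parity families and any others whose absolute difference rivals those of the eight. Where a probe shows a consistent difference between Z and W across animals, report that family as part of their differentiation, whatever its ratio. Where it labels them alike or marks only autosomes, report no detectable difference, and describe the unmapped families as unresolved.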